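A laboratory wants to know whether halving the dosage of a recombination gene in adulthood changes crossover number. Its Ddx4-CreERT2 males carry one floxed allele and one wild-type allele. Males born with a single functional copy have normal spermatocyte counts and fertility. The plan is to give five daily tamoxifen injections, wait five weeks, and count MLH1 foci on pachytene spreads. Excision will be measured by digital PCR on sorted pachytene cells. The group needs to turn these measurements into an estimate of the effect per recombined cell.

Establish first whether recombined cells reach pachytene as readily as their neighbors, because that determines what the sample represents. Here they should, since males with one functional copy have normal spermatocyte counts. The five-week collection can go ahead.

To see why, let e be the fraction of precursors that recombine, and let s be their output of surviving pachytene cells relative to unrecombined precursors. The two populations contribute in the proportions e × s and 1 − e. The recombined fraction at collection is therefore:

f = (e × s) / (e × s + 1 − e).

When deletion kills spermatocytes and blocks their replacement, s can approach zero within days. Then f falls however efficient Cre was, and one must sample at short intervals to catch depleted cells before they disappear. In these males the remaining allele supports normal cell numbers, so s is about 1 and f is about e. Waiting costs no cells and lets the protein settle at its new level.

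Next, let C be the mean focus count without recombination, and let D be the change caused by losing one copy. A mixed sample has the mean M = (1 − f) × C + f × (C + D), which gives:

D = (M − C) / f.

The procedure follows from this.

1. Give the same tamoxifen course to experimental males and to Cre-positive controls with two wild-type alleles, and collect both at five weeks.

2. Spread one testis and count MLH1 foci blind in stage-matched nuclei, obtaining M for each experimental male and C from the controls.

3. Sort pachytene cells from the other testis. Calculate f as excised copies divided by the sum of excised and intact floxed copies.

4. Calculate D for each male and summarize across mice, including the uncertainty in C. Estimates will be noisy where f is small.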